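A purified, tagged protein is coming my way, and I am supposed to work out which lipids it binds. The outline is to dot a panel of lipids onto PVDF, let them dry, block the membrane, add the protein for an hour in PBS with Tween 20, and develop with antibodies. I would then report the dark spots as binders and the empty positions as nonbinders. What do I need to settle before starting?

The detail that matters is that the lipids would sit in blocker before they ever meet the protein. On hand-spotted PVDF, that order can give faint, erratic or missing spots, so my supposed nonbinders could include real partners.

I will merge the two stages. After spotting a dilution series and drying it for 30–60 minutes, I will lay the membrane directly in freshly made 3% BSA in PBS with 0.1% Tween 20, with the protein already mixed in at 1–5 µg/mL. It will rock for 1.5 hours at room temperature, followed by four 10-minute washes and the usual antibody steps. This gives clearer, more repeatable spots without lighting up negative controls. Some of the gain could come from the extra half hour, but that does not alter my choice.

For controls I need solvent alone, nonbinding lipids, an unrelated protein carrying the same tag, and a known pair. More concentrated lipid is my first remedy for a weak signal. Since overlays can also give false positives, I will report new spots as candidates until liposome sedimentation confirms them.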